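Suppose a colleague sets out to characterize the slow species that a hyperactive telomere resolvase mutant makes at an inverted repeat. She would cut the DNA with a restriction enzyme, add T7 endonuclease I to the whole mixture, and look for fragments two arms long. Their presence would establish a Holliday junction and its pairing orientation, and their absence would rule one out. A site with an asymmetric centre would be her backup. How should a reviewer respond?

The rule for rejecting a junction is the main fault. This nuclease can convert such junctions largely into single arms, so she could dismiss exactly what she is seeking. She should measure the distances a and b from the site's centre to the linear ends, and predict a and b alongside a + b, 2a and 2b.

Her backup is unreliable. A single asymmetric position leaves the products essentially the same, while a site with three can yield either pattern. She should compare it with the symmetric site under identical digests with her own mutant. Cutting of all four strands is the likely explanation, but a role for symmetry is unproven, and overdigestion could look the same.

She also needs to gel-purify each slow species after the restriction step, since unreacted substrate masks a + b. Purification does not abolish the single-arm pattern. Each species should be digested separately, for example with 3 units at 30 °C for 2 to 10 minutes, and analysed on native agarose.

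Three checks are missing. She needs junction without nuclease, unreacted linear substrate with nuclease, and evidence that the mutant does not make a and b by ordinary telomere resolution. Arm-length fragments in any control must be explained first. Nuclease-dependent loss of the slow band, with linear DNA unharmed, then supports a junction regardless of product sizes.

Because single arms cannot show orientation, that part of her work should start with 3, 0.3 and 0.03 units, each sampled at roughly 0.5, 2 and 10 minutes. If two-arm fragments appear earlier, milder digestion may help and should be tried first.

Where two-arm fragments predominate, she can interpret them conventionally, with clear 2a and 2b bands and clean controls showing that like arms were joined. Where controls are clean and single arms predominate before the junction is used up, she should accept the junction and choose another method for orientation.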